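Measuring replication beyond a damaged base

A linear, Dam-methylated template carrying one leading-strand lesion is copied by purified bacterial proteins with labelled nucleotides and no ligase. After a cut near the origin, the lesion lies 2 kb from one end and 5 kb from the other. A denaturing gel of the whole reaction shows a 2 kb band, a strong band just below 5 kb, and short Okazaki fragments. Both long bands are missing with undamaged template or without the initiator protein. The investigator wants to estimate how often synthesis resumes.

Measure the bands on the existing gel. The 2 kb product is the stalled strand. The longer product fits a restart strand, whose length is the lesion-to-end distance minus the gap. The controls show that both depend on damage and origin firing.

Extra precautions are needed when restart is so rare that daughters must be enriched through the resistance of their gaps to restriction enzymes. Lagging-strand daughters can survive a cut about 20 nucleotides past the lesion, and they also pass a test for downstream duplex DNA. One then staggers sites out to roughly 85 nucleotides and identifies survivors by their nascent strands. Here the restart strand is plainly visible in the whole reaction, well separated from Okazaki fragments. Nothing has been selected by resistance, so that contamination cannot inflate the estimate.

Subtract background and divide each band's signal by its length, since longer strands carry more label. Assuming similar base composition, the restarted fraction is approximately (restart signal / 5) / (stalled signal / 2). Repeat at several times to see whether it is still rising.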